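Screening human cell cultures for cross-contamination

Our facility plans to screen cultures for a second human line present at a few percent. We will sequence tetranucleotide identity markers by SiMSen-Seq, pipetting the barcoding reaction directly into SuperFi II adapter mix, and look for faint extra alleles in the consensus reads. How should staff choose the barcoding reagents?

Faint extra alleles come from contaminating cells or from PCR slippage, which typically drops one repeat.

1. Start with Phusion Hot Start II in its own buffer. It gives about half the stutter of SuperFi II barcoding, although both proofread.
2. Compare candidates on 1 ng of one known single-source DNA with a fixed adapter mix, because fidelity predicts slippage poorly.
3. Score stutter before and after consensus, which lowers it but on average preserves the gap.
4. Check STR read yield, because some products give almost none.
5. Adopt the lowest-stutter system with adequate yield.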